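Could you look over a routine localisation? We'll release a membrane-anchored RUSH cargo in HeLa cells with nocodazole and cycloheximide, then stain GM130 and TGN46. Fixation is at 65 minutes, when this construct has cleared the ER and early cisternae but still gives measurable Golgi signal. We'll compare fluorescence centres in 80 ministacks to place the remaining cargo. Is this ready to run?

A fluorescence centre condenses a whole distribution into one point, which misleads when separate pools pull it into the gap between them. At 25–40 minutes after release, cis cargo can make cargo in the trans-Golgi network seem to stall in the trans cisterna. Labs report this inconsistently, so check for it whenever you interpret an early plateau.

That distortion needs a substantial pool at the entry face, however, and yours has drained by fixation. Nothing remains there to drag the reading backwards. Go ahead at 65 minutes, set GM130 to 0 and TGN46 to 1, and report the remaining cargo's position on that scale as usual.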